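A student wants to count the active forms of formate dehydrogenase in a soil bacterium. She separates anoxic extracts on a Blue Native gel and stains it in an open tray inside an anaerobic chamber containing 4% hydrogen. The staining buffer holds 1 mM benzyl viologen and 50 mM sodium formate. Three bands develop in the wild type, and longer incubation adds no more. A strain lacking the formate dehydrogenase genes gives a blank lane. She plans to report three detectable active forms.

Band colour accumulates as enzyme transfers electrons from substrate to dye, so visibility depends on substrate supply. For hydrogenases, that supply is approximately 0.8 mM multiplied by the H2 pressure in atmospheres. Chamber gas thus gives about 30 µM, which can leave major forms unseen and calls for staining under pure hydrogen.

Here the electrons come from formate, dissolved at 50 mM, so hydrogen pressure drops out of the argument. The blank deletion lane also argues against background from hydrogenases. It follows that the open tray is suitable, and she should report her three forms.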